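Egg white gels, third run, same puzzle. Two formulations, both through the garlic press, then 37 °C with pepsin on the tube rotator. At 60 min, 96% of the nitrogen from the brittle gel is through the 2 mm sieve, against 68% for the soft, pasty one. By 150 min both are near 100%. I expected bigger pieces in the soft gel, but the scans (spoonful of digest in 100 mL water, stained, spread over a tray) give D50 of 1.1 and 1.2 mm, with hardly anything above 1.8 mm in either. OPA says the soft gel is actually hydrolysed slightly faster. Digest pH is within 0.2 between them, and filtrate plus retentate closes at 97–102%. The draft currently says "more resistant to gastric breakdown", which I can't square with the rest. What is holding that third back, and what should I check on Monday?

Most likely the soft gel's fragments are small but stick together, so the sieve catches clumps that fall apart when you dilute them for scanning. The paste may also be blinding the mesh and trapping liquid full of digested protein. Either would fit the OPA results and nitrogen balance, and the late catch-up may just be clumps separating.

On Monday, gently pour a spare 60 min tube of each into a dish and photograph it immediately, undiluted and unstained. Touching isn't necessarily sticking, so tilt it to see what moves together. Measure clumps whole, then disperse and rescan. Look for clumps above 2 mm in the soft gel only.

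Sieve other tubes straight away, without neutralising, which could alter stickiness. Photograph and weigh the unrinsed retentate, then dip the sieve gently in 100 mL of water a fixed number of times and measure nitrogen in the washings. Scan whatever remains. If the soft gel rises towards 96%, cohesion or blinding explains the gap.

To separate the two, pour a replicate undiluted over a much larger area of 2 mm mesh. Blinding should ease, whereas true clumps will remain as lumps on otherwise open mesh. If firm pieces survive washing, your spoon is missing them, so scan a whole tube.

Keep both washed and unwashed values, because clumping could matter for gastric emptying, although a rotator is gentler than a stomach. For now, replace "more resistant to gastric breakdown" with "showed greater sieve retention at 60 min despite similar dispersed particle size and slightly faster hydrolysis".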